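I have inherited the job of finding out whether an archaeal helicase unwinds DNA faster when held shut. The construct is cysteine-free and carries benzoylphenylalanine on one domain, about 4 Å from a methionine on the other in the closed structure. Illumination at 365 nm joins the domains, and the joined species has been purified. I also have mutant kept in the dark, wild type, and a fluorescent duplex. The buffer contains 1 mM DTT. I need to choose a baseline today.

Could my untreated sample already be shut? That can happen when two engineered cysteines sit about 4 Å apart and form a disulfide, which may outlast even 10 mM DTT. I would then titrate reductant beside the crosslinked protein. But this construct has no cysteines, and its link needs ultraviolet light, so the dark sample is a sound baseline. I will keep the usual buffer, measure initial unwinding rates at equal enzyme concentrations, and divide the joined rate by the dark rate. Illuminated and dark wild type will reveal any light damage.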